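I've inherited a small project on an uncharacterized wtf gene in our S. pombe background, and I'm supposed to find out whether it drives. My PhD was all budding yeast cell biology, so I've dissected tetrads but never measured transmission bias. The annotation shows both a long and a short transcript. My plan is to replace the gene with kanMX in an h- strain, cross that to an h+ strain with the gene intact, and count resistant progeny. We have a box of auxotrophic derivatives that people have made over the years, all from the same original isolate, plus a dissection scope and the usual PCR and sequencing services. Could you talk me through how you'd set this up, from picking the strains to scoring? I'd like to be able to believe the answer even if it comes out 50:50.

Your cross is the right first test, and a shared background mostly keeps other drivers from confusing it. The two transcripts suggest an antidote (long) and a poison (short). Drive would kill deletion spores, giving fewer than 50% resistant progeny.

- Choose heterothallic parents differing at two markers unlinked to your gene, such as leu1 and lys1, as 50:50 controls.
- In both parents, amplify your gene's closest paralogs, especially antidote-only ones, from unique flanks and Sanger-sequence them. Gene conversion during past crosses can turn one into a matching antidote, weakening drive or hiding it if both parents carry it. How often is unknown. If one has gained your gene's sequence, particularly in the last exon, switch stocks or delete it in both parents, and compare crosses.
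- Delete both transcripts' coding regions using unique flanks, since wtf genes and nearby LTRs are repetitive. Keep three independent transformants, checking both junctions and ORF loss, and sequence the intact allele.
- Cross in both mating type orientations on supplemented SPA for three days at 25°C. Include intact by intact, deletion by deletion, neutral kanMX and, ideally, known driver controls.
- Dissect about 50 tetrads per cross onto YES. Asci open by themselves, so skip the zymolyase. Grow at 30°C, then replica plate to YES with 100 µg/ml G418 and marker plates.

Drive means excess death only in the heterozygote, concentrated among deletion spores. Two hundred survivors gives about ±7 percentage points. For weaker drive, score 1,000 glusulase-treated random spores, always germinating without selection.

A 50:50 result with good viability means no appreciable drive in these stocks, where a suppressor could still be hiding it. Before calling the gene inactive, integrate a single copy with its native promoters into a divergent isolate and test against an empty vector control.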